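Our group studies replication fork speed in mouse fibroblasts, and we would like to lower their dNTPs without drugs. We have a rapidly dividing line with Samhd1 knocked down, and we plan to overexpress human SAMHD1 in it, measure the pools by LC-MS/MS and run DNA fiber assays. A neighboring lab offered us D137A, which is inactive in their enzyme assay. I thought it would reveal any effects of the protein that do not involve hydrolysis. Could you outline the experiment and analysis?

The most important change is to obtain D207N as your hydrolase-dead control. D137A disrupts allosteric activation, and regulatory mutants that look inactive after purification can still consume dNTPs when overexpressed. If it slowed forks, you might credit a hydrolysis-independent function when the cells were simply short of nucleotides.

1. Sort your constructs by defect. Expect D207N, which breaks the catalytic site, to leave pools near empty vector. Expect D137A to leave them somewhere between vector and wild type.

2. Pilot all four conditions, adjusting DNA amounts until the three proteins are equally abundant. Support for this ordering comes from limited work in a human cell line, and other labs' experience is mixed, so establish whether it applies to your fibroblasts.

3. For every dNTP, compute R = (empty vector − mutant) / (empty vector − wild type). A mutant that depletes nothing scores zero, and one that equals wild type scores one. Wild type must clearly lower the pool for the ratio to be useful. Obtain error estimates from independent transfections, and compare each mutant with both vector and wild type. Do not read R as relative enzyme speed, since synthesis and DNA replication also set pool sizes.

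4. If D137A scores above zero, explore why. Reduce expression toward native levels to see whether abundance compensates for poor activation. Repeat in knockout cells to see whether residual endogenous protein contributes. Neither explanation is established.

5. Make sure D207N scores close to zero, and confirm the order of the constructs by another method, such as single-nucleotide incorporation.

6. Treat fork speed as its own measurement. A mutant can lose a downstream phenotype while still hydrolyzing dNTPs, so normal fibers with D137A would not prove it inactive. Interpret each fiber result beside the measured pools, and base any claim of independence from hydrolysis on D207N.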